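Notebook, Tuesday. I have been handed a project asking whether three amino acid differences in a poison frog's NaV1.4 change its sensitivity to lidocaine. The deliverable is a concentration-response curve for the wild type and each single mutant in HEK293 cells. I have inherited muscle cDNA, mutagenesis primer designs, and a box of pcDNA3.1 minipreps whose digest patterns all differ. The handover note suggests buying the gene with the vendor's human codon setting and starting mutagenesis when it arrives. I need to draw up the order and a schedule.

Every mutant will need another passage through *E. coli*, so all four curves depend on a parent plasmid that stays intact. Those mismatched digests make me suspect that this insert rearranges. The vendor's setting is tempting, but poison frog NaV1.4 can recombine even after human optimization. That software pursues expression, and whatever troubles the bacteria may survive it. I could end up mistaking a broken plasmid for a nonfunctional mutant.

What I need is the same protein written in DNA as far from the frog's as I can get.

First I will sequence PCR products straight from the cDNA, since I cannot trust anything in that box as a reference. Then I will go codon by codon, picking the synonym with the most base changes. If a tie comes up and I have a failed synthetic version to compare, I will steer away from that too. Next I will remove any repeats, promoter-like motifs, extreme GC regions and rare-codon runs that I have created.

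To rank candidates, I will count the bases shared with the native gene and divide by coding length. There is no known cutoff, so I will take the lowest practical figure after verifying the translation. The order must say that automatic optimization is off. The mutagenesis primers will need redesigning too.

If someone has already bought the standard version, extra colonies in a stabilizing strain at 30 °C are worth a try, but repeated rearrangement sends me to resynthesis.

Before applying lidocaine, I will regrow each construct, then digest and completely sequence the actual transfection preps. I will include mock transfections and expect modest currents even from correct plasmids.

Support for this approach is narrow and the mechanism is a guess, so I will schedule mutagenesis only after the parent passes regrowth. Losing the native codons is acceptable because my question concerns the protein, not its RNA.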